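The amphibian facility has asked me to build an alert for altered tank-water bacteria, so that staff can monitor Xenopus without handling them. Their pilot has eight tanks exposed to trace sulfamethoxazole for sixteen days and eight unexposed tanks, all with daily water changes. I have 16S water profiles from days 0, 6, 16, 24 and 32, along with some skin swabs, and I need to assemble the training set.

Label each date's water by how far it sits from that day's controls. That is my rule here, whatever the swabs show. In fish tanks, water can lose its shift within a week of washout while skin stays altered, and low doses can take two weeks to register. Calling every post-dose sample positive could teach my alert to fire on normal water.

I'll hold back two tanks per group. For the others, I'll equalise read depth, compute Bray–Curtis distances and run a PERMANOVA per date with tanks as units. A positive label requires treated-to-control distances beyond those among controls and at baseline.

Day 16 is my likeliest positive, and day 6 is uncertain. Days 24 and 32 start as "no detectable disturbance" and change only if excess divergence remains. Unclear sets get dropped, and exposure is logged separately.

The fish evidence is slim and may not transfer to frogs, so I'll plot the held-back tanks' scores over time. Staff must also understand that a silent alert doesn't mean the frogs have recovered.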